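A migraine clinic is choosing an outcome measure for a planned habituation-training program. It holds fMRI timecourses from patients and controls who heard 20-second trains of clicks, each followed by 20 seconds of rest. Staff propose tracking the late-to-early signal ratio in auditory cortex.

Undershoots from successive clicks add up, depressing the late signal far more than the first peak.

**Could the ratio change without habituation changing?** Yes. A deeper undershoot alone lowers it, mimicking successful training.

**What should staff measure?** They should average the peak (4–6 s after onset), plateau (12–20 s) and post-block offset (26–30 s).

**What would justify adopting the outcome?** The patient–control plateau difference should hold among people with comparable peaks and offsets. Evidence on how often undershoot matters is sparse, so staff should run that comparison first and keep measuring offsets at follow-up.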